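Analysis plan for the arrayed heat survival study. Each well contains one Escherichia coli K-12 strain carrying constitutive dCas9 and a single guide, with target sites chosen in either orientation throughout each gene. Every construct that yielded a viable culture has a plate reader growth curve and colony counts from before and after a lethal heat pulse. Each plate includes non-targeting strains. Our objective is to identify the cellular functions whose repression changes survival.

Template-strand strains will be analyzed separately as partial loss-of-function alleles, and never used as controls. Strong coding-strand guides against ribosomal genes will rarely yield cultures, whereas mild repression can leave these dosage-sensitive genes with a measurable phenotype. We will calculate log2(colonies after/colonies before), subtract the non-targeting mean, and plot template-strand strains by functional class so that inactive guides cannot obscure a shared shift. We predict better survival for the ribosomal class. Because direct evidence covers only antibiotics in one species, we will measure the effect's size and treat flat results as inconclusive.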